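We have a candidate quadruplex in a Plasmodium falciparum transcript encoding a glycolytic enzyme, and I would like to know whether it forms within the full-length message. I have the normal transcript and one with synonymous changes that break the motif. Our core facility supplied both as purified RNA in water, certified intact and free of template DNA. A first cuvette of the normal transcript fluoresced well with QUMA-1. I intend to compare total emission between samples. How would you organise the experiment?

Your intended comparison is sound. The time to distrust total QUMA-1 emission is when you stain fixed P. falciparum cells, because much of that light appears to come from nuclear DNA. Your transcripts are purified and their template is gone, so there is no DNA to compete for the dye. You can proceed without a digestion series.

1. Measure both stocks and dilute them to the same molar concentration, so that unequal loading cannot pass for a difference in folding.

2. Prepare each transcript in buffer containing 150 mM potassium chloride and, separately, 150 mM lithium chloride. Keep the pH and other ingredients identical. Lithium provides the same ionic strength while supporting quadruplexes poorly.

3. Heat all four samples briefly without magnesium, then cool them slowly together. Set up at least three independently folded replicates.

4. Add the same amount of QUMA-1 to each, for example 1 µM, and allow equal time in the dark. Make a dye-only blank for each salt.

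5. Record emission at fixed instrument settings, checking that the brightest cuvette does not saturate the detector.

6. Subtract the appropriate blank. The remainder is the fluorescence due to your RNA.

7. For each transcript, calculate the potassium signal minus the lithium signal, and report the spread across replicates. A potassium-dependent gain that shrinks in the mutant supports a quadruplex at your site. Some mutant fluorescence may remain, since a long RNA can offer other binding sites.

A positive result would show that the motif can fold with the rest of the message around it. It would not tell you what proportion is folded in living parasites. If you later want to test function, examine the same synonymous changes in cells and measure both protein and transcript levels.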